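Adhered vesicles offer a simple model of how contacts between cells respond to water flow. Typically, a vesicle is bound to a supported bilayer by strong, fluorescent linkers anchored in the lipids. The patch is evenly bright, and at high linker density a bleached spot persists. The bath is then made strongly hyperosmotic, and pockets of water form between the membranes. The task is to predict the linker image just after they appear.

Predict a dark hole at every pocket. The persistent bleached spot might suggest that bonds must snap where they stand, leaving the fluorescence uniform, but it shows only that they barely diffuse. A pocket stretches the bonds at its margin, creating a steep chemical potential gradient that moves them, unbroken, to where the membranes remain close. Denser packing makes the holes smaller and more peripheral, yet they still lose essentially all their signal. Test this reading by checking that holes align with membrane domes and that total linker fluorescence, corrected for background and bleaching, holds steady.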